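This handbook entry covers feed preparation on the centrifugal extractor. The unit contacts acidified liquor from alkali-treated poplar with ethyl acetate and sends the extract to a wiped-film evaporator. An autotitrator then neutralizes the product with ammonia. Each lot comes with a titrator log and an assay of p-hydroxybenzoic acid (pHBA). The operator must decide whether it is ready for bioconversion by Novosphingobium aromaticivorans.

The logged base reflects every acid extracted. Oil obtained at pH 2 can take about four ammonium ions per pHBA, making concentrated feed inhibitory.

1. Run the extractor at pH 5.5, which should leave stronger acids behind.
2. Back-extract repeatedly into plain water before concentrating, because evaporating the solvent retains its impurities.
3. Neutralize, then divide moles of ammonium by moles of pHBA. Release lots near 1, the pure acid's value. Otherwise repurify or dilute, keeping culture ammonium, including pH control, below roughly 100 mM.
4. Verify recovery and conversion, since supporting evidence is limited.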